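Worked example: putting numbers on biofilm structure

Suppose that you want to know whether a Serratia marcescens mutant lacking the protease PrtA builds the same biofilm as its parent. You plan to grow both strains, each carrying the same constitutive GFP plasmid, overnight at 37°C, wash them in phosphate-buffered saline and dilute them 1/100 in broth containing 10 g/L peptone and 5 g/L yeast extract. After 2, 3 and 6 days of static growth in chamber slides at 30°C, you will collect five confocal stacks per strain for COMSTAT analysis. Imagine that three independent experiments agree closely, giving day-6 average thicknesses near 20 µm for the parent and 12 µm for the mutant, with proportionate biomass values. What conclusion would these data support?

The data would support the conclusion that the mutant builds a thinner biofilm, with about 40% less thickness and biomass at day 6. PrtA thus appears to contribute to biofilm accumulation under these conditions, although a substantial film forms without it.

The difference of 8 µm is well within the resolving power of a confocal microscope, and it recurs in three independent experiments, which are the units to use for statistics after averaging each set of five stacks. Because biomass falls in proportion, the mutant has less cellular material, and has not simply packed the same amount more tightly.

You might wonder whether the cost of maintaining the plasmid and making GFP distorts the comparison. Both strains bear that cost, however, so it should shift them together. To create this gap, it would have to fall much more heavily on the mutant, and losing one secreted protease gives no reason to expect that.

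The stacks from days 2 and 3 will show whether the mutant lags from the outset or falls behind as the biofilm matures.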